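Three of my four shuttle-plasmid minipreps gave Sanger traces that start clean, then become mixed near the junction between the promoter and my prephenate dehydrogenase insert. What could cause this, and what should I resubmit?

A trace that starts clean and turns mixed at a junction usually means two plasmids in one prep. They share the backbone, so the read agrees until they diverge. The second is most often empty vector, or a clone with a small junction deletion or reversed insert, from touching colonies or a double transformant.

With three of four affected, also suspect that deletions are arising during growth. Many shuttle-vector promoters are active in E. coli, and a burdensome insert favours cells that have lost expression. The other possibility is polymerase slippage, if the mixing begins just after a run of about eight or more identical bases. In that case the plasmids may be fine.

Look at the traces before paying for more. Secondary peaks matching the vector beyond the cloning site indicate empty vector, while your expected sequence at a fixed offset indicates an indel. Shadows one base either side after a homopolymer suggest slippage. Then digest about 500 ng of each prep to release the insert, alongside empty vector, looking for extra bands or an unexpectedly faint insert. A single-cutter digest shows empty vector more clearly, though neither will reveal small indels.

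If the fourth clone is clean and correct, finish sequencing its promoter and insert and use it. Check it carefully, since a toxic construct can leave an inactive mutant as the only stable clone.

For backups, retransform about 1 ng of two mixed preps, pick two well-isolated colonies from each, and submit fresh minipreps. Use a forward primer about 100 bases upstream of the promoter and a reverse primer 150 to 250 bases inside the insert. Resubmit the original DNA only if you suspect slippage, using that reverse primer.

If the mixture returns, grow at 30 °C in NEB Stable or a similar strain, include the smaller colonies, and harvest early. Persistent deletions call for a repressible promoter or lower-copy backbone.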